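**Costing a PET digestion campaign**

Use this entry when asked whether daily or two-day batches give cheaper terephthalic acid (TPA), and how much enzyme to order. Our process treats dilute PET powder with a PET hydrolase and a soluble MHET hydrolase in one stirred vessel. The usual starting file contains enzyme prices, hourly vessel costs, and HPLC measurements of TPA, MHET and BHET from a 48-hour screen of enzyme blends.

The natural shortcut is to take the screen's best blend and cost both schedules with it. However, a blend that wins at 48 hours can trail the PET hydrolase alone at 24, because free helper can interfere immediately and relieves MHET inhibition only later.

1. Rerun helper-to-hydrolase molar ratios of 0, 1:6, 1:3, 1:2 and 1:1 at fixed hydrolase and campaign solids loading. Zero belongs in the series because even small doses can cost conversion.
2. Sample every 12 hours through 48, because each schedule needs its own dose curve. This step matters most.
3. Compute conversion as 192.2 g/mol × total moles of the three products / starting PET mass. Multiply by TPA's molar fraction for yield, since purity alone can hide lost output.
4. For each schedule, divide enzyme, vessel and cleanup costs by TPA mass. Choose the cheapest blend meeting specification, because daily batches may need helper only for purity.
5. Repeat the series before ordering. Outside evidence is mixed, and timings may shift with other enzymes or higher solids.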